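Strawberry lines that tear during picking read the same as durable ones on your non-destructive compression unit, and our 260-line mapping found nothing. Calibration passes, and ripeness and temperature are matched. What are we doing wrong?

You are most likely measuring the wrong trait. Gentle compression reads whole-fruit stiffness, whereas tearing depends on the strength of the skin and the tissue just beneath it, so assess skin and flesh separately.

- Have trained assessors score skin (thumb rub) and flesh (gentle squeeze) on separate nine-point scales, adjusting for assessor and picking date. These scores can reveal loci that compression misses.
- Try puncturing with a 2 mm probe at about 1 mm/s, on both shoulders of 10 to 15 berries per line, avoiding achenes. Record force, distance and energy to first rupture.
- If damage comes from finger drag, use a standardised rub and score it after 24 hours. For tears at the calyx, use a pull test.

Compare these on five tearing and five durable lines, then remap with both hand scores and whichever test separates them best, reusing your genotypes and checking each trait's heritability. If nothing separates them, map the percentage torn during controlled picking, with picker in the model.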